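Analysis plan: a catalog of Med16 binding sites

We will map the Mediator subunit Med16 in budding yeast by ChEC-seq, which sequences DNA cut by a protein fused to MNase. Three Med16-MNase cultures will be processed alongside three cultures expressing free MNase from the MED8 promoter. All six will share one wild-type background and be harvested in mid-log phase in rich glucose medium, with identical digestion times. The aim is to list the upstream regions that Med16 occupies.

Choice of normalization. We will divide fusion signal by free-MNase signal. That calculation can mislead when budding yeast lacking Med16 is compared with wild type, because the deletion raises the MED8-promoter control's signal and so enlarges the mutant's denominator. In this study Med16 is the tagged protein, and every culture has the same wild-type background and growth condition. There is no second genotype in which the control could shift. Free MNase supplies what site calling requires, which is a measure of how readily each region is cut by an untargeted enzyme.

Procedure.

1. We will align all six libraries to the same reference genome with identical quality filters, excluding mitochondrial DNA and the ribosomal DNA repeats.
2. Fragment ends will be counted as cleavage positions, and each library will be scaled to counts per million so that sequencing depth does not masquerade as enrichment.
3. For every gene, we will sum signal over the 500 bp upstream of the transcription start site, using the same coordinates for fusion and control.
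4. Agreeing replicates will be averaged, and enrichment will be expressed as log2(fusion/free MNase). A small pseudocount, fixed in advance, will be added to both terms to prevent division by zero.
5. Enrichment will be tested on the unaveraged raw counts with a count-based model that accounts for library size. Regions will be called when they are enriched over the control at a false discovery rate of 5%.
6. Overlapping calls between divergent genes will be merged and listed once, with both neighbors named.

Reporting. The catalog will give each region's coordinates, adjacent genes, enrichment and adjusted P value. Fusion and control tracks will be displayed on a common scale. Regions cut equally well by both enzymes will be treated as accessible background, and those passing the threshold will be reported as Med16 sites, ranked by fusion/control.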